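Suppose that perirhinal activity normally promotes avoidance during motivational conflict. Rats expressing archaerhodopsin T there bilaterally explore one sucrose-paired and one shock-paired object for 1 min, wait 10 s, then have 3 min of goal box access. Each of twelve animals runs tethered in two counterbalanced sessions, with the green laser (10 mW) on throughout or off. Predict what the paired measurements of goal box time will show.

Your light stays on for 250 seconds, delivering 2.5 J per side if each fibre carries 10 mW. Assuming a 200 µm core, that is roughly 300 mW/mm² at the tip, falling to a few mW/mm² about a millimetre away. You should therefore inhibit a useful part of perirhinal cortex, though not its whole length.

Could inhibition run out before the measurement ends? ArchT acts within milliseconds and keeps cycling. Its current can sag over minutes, but it would have to largely vanish within the first 70 seconds to miss goal box access, which is unlikely at cell bodies.

Heating is the other contender. I would roughly estimate 1 to 2 °C near the tip, levelling off within tens of seconds as heat is carried away. That can shift firing modestly, but to reverse the result it would have to overcome direct hyperpolarisation exactly where the opsin is driven hardest.

Expect more goal box time with the laser on than off in most rats, giving a positive mean paired difference as avoidance weakens. The premise doesn't fix its size. Attributing the whole increase to ArchT would take an illuminated, opsin-free group, but the predicted direction stands.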